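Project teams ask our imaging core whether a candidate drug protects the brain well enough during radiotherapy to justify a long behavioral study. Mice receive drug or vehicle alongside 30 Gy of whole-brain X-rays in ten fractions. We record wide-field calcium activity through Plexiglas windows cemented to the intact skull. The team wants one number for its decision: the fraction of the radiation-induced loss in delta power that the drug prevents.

A protection score calculated hastily from before-and-after recordings could reject a good drug. X-rays can degrade an implanted window, adding an apparent loss of activity that protecting neurons cannot prevent. If half the apparent deficit were optical, even a perfect drug would seem only about half effective. Shams cannot correct the score, since their windows receive no radiation.

1. **Randomize age-matched, unoperated mice to four groups.** Cross radiation or sham anesthesia with drug or vehicle. The unirradiated groups stand in for baselines and reveal the drug's own effects.
2. **Deliver all ten weekday 3 Gy fractions before window surgery.** This step matters most, because it keeps radiation damage to the implant out of the score.
3. **Implant every group about 7–14 days after the final fraction.** The interval has not been validated, so wait for acceptable scalp condition and weight.
4. **Allow recovery and a week of head-fixation practice.** This limits stress and movement during recording.
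5. **Record all groups around 28, 56, and 84 days after the final fraction.** Younger controls or newer windows could exaggerate the deficit.
6. **Check raw fluorescence, reflectance, and vessel sharpness at fixed settings.** Windows can also deteriorate for ordinary reasons.
7. **Correct for hemoglobin absorption and calculate 0.5–4 Hz power.** Inspect the whole spectrum too, because an even drop points toward optics, while a selective drop above the noise floor points toward biology.
8. **Calculate protection as 1 − D(drug)/D(vehicle).** Each D is mean sham power minus mean irradiated power for that treatment at that visit. Report a confidence interval, and withhold the score if the vehicle deficit is indistinguishable from zero, since the ratio is then unstable.

If a team brings data from windows that were irradiated, require a repeat or electrophysiological confirmation before deciding on the drug. The evidence for window damage is slight and may not extend to glass, lower doses, or beams that miss the implant. Allow an exception once irradiated and sham windows have proved optically equivalent in living mice over the entire follow-up.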